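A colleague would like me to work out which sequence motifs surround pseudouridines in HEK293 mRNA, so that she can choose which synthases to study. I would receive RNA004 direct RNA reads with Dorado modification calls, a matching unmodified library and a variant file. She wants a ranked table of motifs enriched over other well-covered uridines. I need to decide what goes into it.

A quick table built only from sites confirmed by U-to-C errors could omit real sites and point her to the wrong enzymes. On RNA004, certain fully modified synthetic sites yield almost no such errors despite being detected by Dorado. If sequence context is the reason, as it may be, my filter would itself shape the motifs.

My input will be non-variant positions with at least 20 reference-matching reads. I will subtract each centred 9-mer's false-positive rate, measured with the same settings in the unmodified library, from Dorado's modified fraction and retain values of 20% or more. I expect that to trim about a fifth of calls. Dorado's accuracy across contexts is not established, so motifs with chemical mapping support will get the most confidence.

Results are mixed across labs, so I will compare both signals with the control at several known, highly modified HEK293 sites. If both are faint, I will run a synthetic standard before calling any motif absent. If mismatch is strong, I will note it as support. If only Dorado is strong, I will rank motifs without consulting mismatch.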